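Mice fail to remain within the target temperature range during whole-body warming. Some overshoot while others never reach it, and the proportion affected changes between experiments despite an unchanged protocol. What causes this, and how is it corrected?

The usual cause is that the protocol fixes air temperature, while each mouse's core temperature depends on its own heat production and loss. Near 38 °C there is little scope to shed heat, so small differences matter. The correction is to monitor every animal and adjust to its core temperature.

Check these in order:

1. The animals differ. Heavier or more active mice tend to overshoot, and strain, sex and age shift the response. Strains can need settings about 5 °C apart, which resting temperature doesn't predict. Match cohorts and pilot a setting for each.
2. The chamber is uneven. Log temperatures inside every cage position, preheat for an hour, improve circulation and minimise door opening.
3. Cage conditions change. Crowding, filter tops and humidity hinder heat loss, so standardise numbers, lids and bedding, and aim for 30 to 50% humidity.
4. Preparation varies. Keep start time, hydration, housing temperature and handling constant.
5. Readings mislead. Check chips against a calibrated rectal probe inserted to a consistent depth.

The quickest test is to plot previous temperatures against strain, weight, position and date. Strain or weight effects implicate the animals, position effects the chamber, and whole-day shifts the conditions or preparation. Swapping cages between positions confirms a chamber problem.

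Next time, start around 37.5 °C for B6, or 33.5 °C for an untested or overshooting strain. Read every five minutes until stable, then every ten, adjust by half degrees and time exposure from reaching target. Remove and cool any mouse at 40.5 °C or in distress. If the spread persists, run smaller, weight-matched batches or use individual feedback-controlled heating.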